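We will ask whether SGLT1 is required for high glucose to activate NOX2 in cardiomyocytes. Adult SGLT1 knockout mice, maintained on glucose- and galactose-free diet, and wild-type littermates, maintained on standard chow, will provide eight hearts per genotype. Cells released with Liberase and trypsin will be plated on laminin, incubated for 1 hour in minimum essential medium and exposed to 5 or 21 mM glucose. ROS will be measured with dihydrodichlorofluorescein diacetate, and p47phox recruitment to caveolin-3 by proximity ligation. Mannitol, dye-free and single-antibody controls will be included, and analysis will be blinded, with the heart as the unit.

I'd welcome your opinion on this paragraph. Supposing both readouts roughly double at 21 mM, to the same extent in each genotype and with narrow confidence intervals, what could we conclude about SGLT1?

The main weakness in the paragraph is that diet differs along with genotype. The knockouts need their diet because they cannot absorb glucose and galactose normally, but it could alter cardiac metabolism and antioxidant capacity. That would be a serious rival explanation if the genotypes responded differently. To explain matching responses, diet or lifelong compensation would have to supply another route that replaces the lost one almost exactly, in both oxidant production and p47phox recruitment. This is possible but unlikely, and the response would still be occurring without SGLT1.

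A second concern is that trypsin might damage surface SGLT1, leaving wild-type cells functionally similar to knockouts. This could hide a contribution only if most of the transporter were disabled. Even then, it could not explain how cells lacking an essential component double their response.

Finally, dichlorofluorescein is not specific for NOX2. However, the parallel recruitment of p47phox supports NOX2 assembly, while the controls address osmolarity, autofluorescence and background ligation. A glucose-dependent artefact common to two such different assays is improbable.

The supported conclusion is that SGLT1 is not required for high glucose to activate NOX2 in isolated adult mouse cardiomyocytes under these conditions. The narrow intervals also argue against a substantial partial contribution, although the result does not identify the actual sensor or exclude a role in the intact heart. Feeding both genotypes the special diet would tidy the design, but the conclusion does not depend on it.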